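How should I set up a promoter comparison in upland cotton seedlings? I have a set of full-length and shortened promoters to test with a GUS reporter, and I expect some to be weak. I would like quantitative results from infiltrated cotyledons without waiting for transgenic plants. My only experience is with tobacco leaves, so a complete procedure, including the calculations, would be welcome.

Your biggest decision is the Agrobacterium strain. Carrying GV3101 over from tobacco can forfeit about 90% of the achievable signal, so weak fragments appear silent.

1. Use one strain throughout. Start with LBA4404 when detection is the difficulty, expecting roughly ten times the activity of GV3101 and four times that of EHA105. It also provokes the strongest wound response, so choose EHA105 if infection could obscure the stress regulation you care about.

2. Use GUS with an intron to exclude bacterial expression, and put a promoterless version into the same strain.

3. Suspend cells at OD600 0.8–1.0 in half-strength MS (pH 5.8) containing 3% sucrose and 165 µM acetosyringone.

4. Briefly degas, add 0.01% Tween 20, and inoculate every seedling the same way. Tween helps expression with little added stress. Silwet L-77 at 0.03–0.05% boosts both considerably, so save it for inadequate signal. The additives suit EHA105 and need confirming with LBA4404.

5. Pilot the full-length and weakest constructs at three, four and five days. Pick the day when the weak one stands furthest from background and the tissue is still healthy.

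6. Harvest at least three separate seedlings per construct, averaging sections of a cotyledon as technical replicates. Calculate 4-MU formed divided by minutes and by milligrams of protein, then subtract the promoterless result.

7. Check wounding by qRT-PCR. Take ΔCt as Ct(GhWRKY40) minus Ct(GhUBQ7), and ΔΔCt as inoculated ΔCt minus untreated ΔCt. Induction equals 2^(−ΔΔCt).

8. If a key deletion removes W-boxes or similar defense motifs, repeat it under milder conditions, such as EHA105 with Tween. The activity you lost may have been caused by infection.

The strain ratios are loosely established, so verify them with one of your own constructs. For another species or tissue, compare all three strains for signal and wound response first, because their order can change.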